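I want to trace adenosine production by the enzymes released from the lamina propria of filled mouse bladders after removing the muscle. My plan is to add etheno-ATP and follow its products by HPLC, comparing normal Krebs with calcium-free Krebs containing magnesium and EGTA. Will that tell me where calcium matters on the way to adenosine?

You also need reactions that start from ADP. With these enzymes, your calcium-free buffer speeds ATP breakdown yet slows ADP breakdown. AMP still appears from ATP at about its usual level, so you could overlook the slowed step.

Collect in normal Krebs, wash portions equally into each buffer, and incubate with 2 µM etheno-ATP or etheno-ADP at 37°C. Measure everything through adenosine at 0, 10 and 60 minutes. Findings are mixed across labs, so verify this in three batches of yours. Budget four reactions per batch.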